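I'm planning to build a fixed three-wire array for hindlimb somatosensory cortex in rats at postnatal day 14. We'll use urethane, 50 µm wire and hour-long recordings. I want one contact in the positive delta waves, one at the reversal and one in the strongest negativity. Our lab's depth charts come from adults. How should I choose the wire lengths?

The numbers you have to hand describe a different population from the one you'll study. Whenever the populations differ in what produces those numbers, predictions lean toward the old one. Borrowed figures can fail even without a known reason: the cubic rule for bleaching against laser power, taken from other dyes, overestimates how steeply fixed DAPI, a DNA stain, fades in two-photon imaging near 590 nm.

Your charts would put the middle wire at about 400 µm, where pups give positive waves, and the layer V wire could be nearly flat. Scaling down for a smaller brain would add to the error.

Here the reason is known. Layer thickness is close to adult by day 14, but middle-layer synaptic currents haven't matured, and a deep generator dominates. The reversal is gradual, at about 750–900 µm in layers IV–V, and the largest negativity is in layer VI.

Take 200, 850 and 1,500–1,600 µm below the pia as provisional lengths. Before cutting, record several pups with a linear probe and a neck reference. Find each trough in 0.5–3 Hz power, confirm opposite signs across it, and use the median depth. Expect a broad minimum at that middle wire.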